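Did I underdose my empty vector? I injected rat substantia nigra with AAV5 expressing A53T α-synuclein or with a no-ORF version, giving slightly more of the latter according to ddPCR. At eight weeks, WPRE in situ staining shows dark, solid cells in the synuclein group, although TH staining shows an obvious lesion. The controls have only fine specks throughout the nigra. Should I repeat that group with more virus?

Specks throughout the nigra are consistent with successful delivery. Without an ORF, RNA probably stays nuclear or degrades sooner, while synuclein RNA fills surviving cells. Neither your extra dose nor the lesion should be expected to close that gap. This rests on little evidence, so verify that uninjected tissue lacks the specks.

Trace the territory containing any labeled cells and compare the fraction of nigra it covers between groups. For firmer evidence, assay vector DNA in rats taken before degeneration. Adding virus just to darken the staining risks gliosis.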